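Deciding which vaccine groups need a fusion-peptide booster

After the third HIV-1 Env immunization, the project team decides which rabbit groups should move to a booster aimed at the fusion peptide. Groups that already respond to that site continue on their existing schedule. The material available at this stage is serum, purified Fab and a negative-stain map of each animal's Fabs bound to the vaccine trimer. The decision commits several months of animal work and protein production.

Map every rabbit on a related heterologous trimer as well, and assign boosters from the combined results.

1. Select a stable, native-like trimer the rabbits never received, with the fusion peptide conserved. Confirm serum binding by ELISA, because an unrecognized probe adds little.
2. Incubate each trimer separately, at 15 µg with 0.5–1 mg Fab overnight, then perform size exclusion. Match conditions and particle counts so that groups are comparable.
3. Count a site as targeted if either probe shows it, and note disassembly. This matters most, because the vaccine trimer can miss conserved gp41 responses and send a responding group for an unnecessary booster. The second trimer can in turn miss gp120 responses.
4. Review groups by probe and in combination. A deficit that disappears may reflect a subdominant response rather than a missing one.
5. Verify decisive negatives by competition or epitope-mutant binding, since two probes still give only a minimum. Record them as "not detected with these probes."
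6. Repeat the vaccine-trimer complex where probes disagree. This practice rests on little evidence, and sampling could explain the discrepancy.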